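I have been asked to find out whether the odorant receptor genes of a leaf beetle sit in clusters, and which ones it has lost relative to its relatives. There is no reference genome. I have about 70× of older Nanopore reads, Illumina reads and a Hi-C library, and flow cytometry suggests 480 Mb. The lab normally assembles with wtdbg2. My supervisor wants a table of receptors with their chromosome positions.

A gene left out of the assembly will look like a loss, and a contig break can split a cluster, so the table depends on the draft. I could try several settings and keep the winner. However, ordinary and homopolymer-compressed k-mers can make wtdbg2 recover different genes and break in different places. The losing run might hold receptors I need.

1. I will assemble with `-x ont -p 0 -k 17` and again with `-x ont -p 19 -k 0`. I will use `-L 15000` unless it leaves too little coverage.

2. I will run BUSCO identically on both and compare gene identifiers. This is the deciding step, since matching totals can conceal different sets. The number complete only in the weaker run, divided by the number searched, is roughly the most completeness I could gain. I will also align the drafts to look for contigs that span breaks.

3. If the weaker run offers genes or joins, I will combine them in quickmerge, with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. Otherwise I will skip merging.

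4. I will compare the merge and its inputs at the same polishing stage. It must improve completeness and contiguity, stay plausible in size and add little duplication. False joins also raise N50. Support for merging is thin, so a Flye assembly goes into this comparison too.

5. The chosen draft gets three Racon rounds, three Pilon rounds with the Illumina reads, and haplotig purging with cutoffs from my coverage histogram.

6. I will check for missing or duplicated content with Illumina k-mers, then scaffold and correct misjoins with Hi-C.

Only then will I annotate receptors. Not every gene transfers in a merge, so I will search both original drafts and the reads before calling any receptor lost.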